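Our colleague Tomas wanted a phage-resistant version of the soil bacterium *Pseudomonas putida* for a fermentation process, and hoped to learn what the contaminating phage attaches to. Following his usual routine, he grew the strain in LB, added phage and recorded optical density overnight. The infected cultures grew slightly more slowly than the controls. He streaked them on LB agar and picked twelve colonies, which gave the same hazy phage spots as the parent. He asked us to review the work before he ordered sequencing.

Growth in the presence of phage indicates resistance only under conditions that kill sensitive cells. Tomas's cultures never cleared, so his colonies are probably ordinary parent cells. They may display too little receptor in LB, in which case further picking would mostly yield more of the same.

His most valuable step is to compare media. He should start cultures at 10⁵ CFU/mL, with and without phage at a multiplicity of infection (MOI) of 1, in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron. After following optical density for 24 hours at 30°C, he should divide each infected curve's area by its control's. He needs a medium with a low ratio and visible clearing, and must keep it for precultures, selection, purification and retesting.

He can then grow cells to OD600 0.5, dilute them and fill 90 wells, each with 10⁴–10⁵ cells and 10⁸ PFU in 200 µL total. The sealed plate should be shaken, for 36–48 hours if the medium is minimal. With K clear wells and N cells per well, mutant frequency is −ln(K/90)/N. He should adjust N until K is 20–80. If every well grows, resistant survivors suggest too many cells, whereas sensitive ones suggest unsuitable conditions.

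Next, he should streak survivors from independent cultures three times, confirm resistance and sequence them with the parent. After ten minutes of adsorption at MOI 0.01, receptor mutants should leave nearly all the phage free, while the parent removes much of it. Complementation should restore both adsorption and plaquing.

This advice rests on two related phages of one *P. aeruginosa* strain, and experience elsewhere is mixed. Minimal medium may not help his organism, so he should see the parent clear before committing to it.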